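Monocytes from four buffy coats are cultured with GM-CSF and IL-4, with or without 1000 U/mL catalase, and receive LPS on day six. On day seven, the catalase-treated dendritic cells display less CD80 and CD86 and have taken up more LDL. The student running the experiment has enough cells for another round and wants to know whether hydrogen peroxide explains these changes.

These data arise through a chain: catalase lowers external peroxide, the cells adjust for a week, and their phenotype follows. Internal oxidant reflects production minus clearance and outward loss. Greater loss guarantees a decline only if the other terms hold still. Production apparently can overshoot, leaving about a third less peroxide outside and upwards of half again as much signal inside.

It follows that two measurements are required. Assay the medium with Amplex UltraRed and peroxidase. In the same cultures, calculate each donor's treated/untreated ratio of CellROX medians, first deducting each arm's unstained value.

It also follows that the competing explanations predict opposite responses to intracellular oxidant suppression. A phenotype caused by excess should reverse, while one caused by deficiency should be copied or intensified. Give both arms vehicle, 10 µM DPI or 20 nM MitoQ, titrating for reduced fluorescence and intact viability, and remeasure the markers and LDL uptake.

The overshoot explanation is unproven and the evidence modest. Even a rescue leaves the oxidant's identity and origin open.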